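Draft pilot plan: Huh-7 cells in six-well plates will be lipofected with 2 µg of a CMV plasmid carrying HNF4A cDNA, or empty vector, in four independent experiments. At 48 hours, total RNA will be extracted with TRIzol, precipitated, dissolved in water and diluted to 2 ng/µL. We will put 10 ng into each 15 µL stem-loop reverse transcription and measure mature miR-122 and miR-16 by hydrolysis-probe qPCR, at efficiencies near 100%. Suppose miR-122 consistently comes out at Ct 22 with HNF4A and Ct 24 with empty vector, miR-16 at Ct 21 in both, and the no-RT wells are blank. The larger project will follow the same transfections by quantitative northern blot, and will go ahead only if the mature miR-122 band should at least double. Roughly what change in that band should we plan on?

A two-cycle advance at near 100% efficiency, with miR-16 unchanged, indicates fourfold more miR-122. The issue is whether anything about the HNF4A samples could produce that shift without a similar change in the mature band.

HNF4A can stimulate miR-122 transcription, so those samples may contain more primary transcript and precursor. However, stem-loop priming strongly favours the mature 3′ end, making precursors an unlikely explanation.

Any other artefact must likewise be stronger in the HNF4A samples and specific to miR-122. Both groups receive the same lipid and DNA mass, and unequal input or general inhibition should also move miR-16. The one systematic difference in the added material is the insert.

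That would be worrying if the insert encoded the miR-122 precursor. Such plasmids survive TRIzol extraction and can register in stem-loop assays despite blank no-RT wells, a quirk, seen in limited experimental work, that the controls here would not reveal. But HNF4A cDNA encodes a transcription factor and supplies no miR-122 template. Residual genomic DNA should be similar in both groups and contributes negligibly to signals this strong. DNA therefore gives no reason to discount the rise.

Trimming or tailing could change how efficiently qPCR detects the mature RNA, but it would take a large redistribution to turn less than a doubling into an apparent fourfold rise. Nothing stated suggests one, and increased transcription already explains the result. The Ct values also indicate an abundant miRNA that should be quantifiable on a blot.

The project should go ahead, planning on a mature miR-122 band about four times as intense as with empty vector. The factor is approximate, but confidence in at least a doubling is high.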